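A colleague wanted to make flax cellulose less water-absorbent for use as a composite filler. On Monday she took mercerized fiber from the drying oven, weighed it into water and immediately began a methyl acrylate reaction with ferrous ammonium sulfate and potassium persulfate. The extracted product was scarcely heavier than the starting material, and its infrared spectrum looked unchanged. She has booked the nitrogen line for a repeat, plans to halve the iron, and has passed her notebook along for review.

The most consequential entry in the notebook is the move straight from oven to reaction. Mercerized cellulose can lose most of its reactivity on drying, probably because its pores close over the grafting sites. A day in water can make the difference between a trace of graft and a graft weighing nearly as much as the fiber.

Neither proposed change addresses that. With this initiator under a condenser, removing air is unlikely to help, and halving the iron may make matters worse. I recommend the following repeat.

1. Give 0.5 g of dry flax cellulose 24 hours of slow stirring in 100 mL of water at room temperature.
2. Leave it in that liquid, under air, in a flask with a condenser inside the fume hood. Keep the volume fixed, since either more or less water can cost much of the yield.
3. Bring it to 40 °C, add the iron salt and persulfate in equal molar amounts, and stir for 10–15 minutes. A few millimolar is a starting guess that needs adjusting by trial.
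4. Introduce distilled methyl acrylate slowly to 0.24 mol/L, then maintain 55–65 °C for two hours.
5. Wash with water, remove homopolymer with acetone in a Soxhlet for 72 hours, and dry. Confirm that another extraction removes nothing more.
6. Report 100 × (extracted dry mass − starting dry mass) / starting dry mass. Look for growth of the ester band near 1735 cm⁻¹ against the mercerized flax, because hemicellulose absorbs there too.

These conditions rest on limited evidence and may not be the best for flax. She should run replicate portions with and without the soak, then extend it until the gain stops rising. If swollen fiber also performs badly, she should verify temperature, persulfate and reaction time before using the nitrogen line.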